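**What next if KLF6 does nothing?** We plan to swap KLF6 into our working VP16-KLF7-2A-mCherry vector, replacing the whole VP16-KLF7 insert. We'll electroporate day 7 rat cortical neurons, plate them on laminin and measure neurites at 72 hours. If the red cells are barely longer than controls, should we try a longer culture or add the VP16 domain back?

**Best answer:** Both options keep a reporter linkage that was chosen because it suited a different protein. Relatives need not tolerate the same attachments, and when one is weakened by its construct, the failure is easily blamed on the gene.

Here the design suits VP16-KLF7, but KLF6 in the same position can lose most of its effect on neurite length. You could end up deciding that it needs an artificial activation domain, when the wildtype protein works without one. Nobody knows why the loss occurs. Leftover 2A residues, incomplete separation and lower expression are all candidates, so neither red cells nor a band of the right size would clear the construct.

The next thing to try, or better the first, is untagged KLF6. Clone it with its stop codon into a CMV vector, and put EBFP in the same backbone as your control. Mark the cells with a separate EGFP plasmid, at one part reporter to four parts test or control plasmid, keeping total DNA equal. Immunostain to confirm that green neurons have elevated KLF6, then trace them at 72 hours as planned.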